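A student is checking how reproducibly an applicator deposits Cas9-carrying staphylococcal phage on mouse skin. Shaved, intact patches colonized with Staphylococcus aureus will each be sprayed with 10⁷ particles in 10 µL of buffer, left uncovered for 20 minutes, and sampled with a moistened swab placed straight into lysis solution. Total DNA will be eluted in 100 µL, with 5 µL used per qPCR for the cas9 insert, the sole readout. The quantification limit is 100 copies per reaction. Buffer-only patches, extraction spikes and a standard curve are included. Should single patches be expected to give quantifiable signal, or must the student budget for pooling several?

Each reaction receives 5 µL of a 100 µL eluate, or one twentieth of the recovered DNA. If each of the 10⁷ particles carries one cas9 copy, perfect recovery gives 500,000 copies per reaction. That is 5,000 times the quantification limit, so overall recovery would have to fall below 0.02% for a patch to fail.

How large might the losses be? Suppose only half the spray lands on the patch, the swab collects a tenth of that, and extraction retains a fifth. Recovery is then 1%, leaving 5,000 copies per reaction. Even a further tenfold loss, from poor swabbing or particles lacking the insert, leaves 500.

Could 20 uncovered minutes remove the remaining margin? Such a small sprayed volume will probably dry, and drying can sharply reduce infectivity. However, qPCR counts DNA from inactive particles too. Capsids shield that DNA from skin nucleases, and phage that have bound to or injected into S. aureus still contribute when those cells are collected and lysed. Staphylococci can resist lysis, but nearly the whole dose would have to become inaccessible within this short exposure to erase the signal. Intact skin also keeps particles of this size at or near the surface.

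Would background DNA interfere? A surface swab should yield modest amounts of mouse and bacterial DNA, and only a twentieth enters the reaction, well within what qPCR normally tolerates. The extraction spikes will reveal inhibition or poor purification, while the buffer-only patches will reveal contamination or amplification from the colonizing strain.

Is the signal precise enough to assess reproducibility? Random sampling of molecules contributes about 1.4% variation at 5,000 copies and 4.5% at 500. Swabbing will probably vary more, so the measured spread will reflect both deposition and recovery. Pooling would not separate those, and it would average away the differences between patches that the student wants to measure.

Single patches should give quantifiable signal with a wide margin. The student should proceed as planned, without budgeting for pooling.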